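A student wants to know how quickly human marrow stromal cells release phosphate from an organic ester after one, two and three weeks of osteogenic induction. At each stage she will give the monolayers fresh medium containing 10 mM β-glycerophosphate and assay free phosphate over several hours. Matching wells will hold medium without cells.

**1. What would most people do first?**
They would plot phosphate against time, subtract the cell-free values and take the initial slope.

**2. When does this supplement cause trouble?**
It does so when cultures need steady phosphate, since release restarts at each feed and varies with donor and stage. Then 3 mM sodium phosphate is preferable.

**3. Should she switch?**
No. Release is her measurement, and sodium phosphate would bypass it. Findings vary among labs, so she should confirm that her own early readings rise linearly, and keep β-glycerophosphate.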